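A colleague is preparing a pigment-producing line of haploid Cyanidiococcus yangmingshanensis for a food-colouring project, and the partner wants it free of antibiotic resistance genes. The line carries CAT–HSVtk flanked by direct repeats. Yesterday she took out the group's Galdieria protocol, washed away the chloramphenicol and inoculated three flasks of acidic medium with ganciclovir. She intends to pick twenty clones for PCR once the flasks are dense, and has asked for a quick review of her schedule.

Pairing HSVtk with ganciclovir is standard, but the pairing does not carry over from Galdieria to this alga. In Cyanidiococcus expressing the fusion, the drug barely holds growth back. Dense flasks would therefore say little about marker loss, and all twenty clones could easily retain the gene.

She should restart with floxuridine (5-fluoro-2′-deoxyuridine, or 5-FdU) at 10 µg/mL, again omitting chloramphenicol. The kinase turns this compound into a lethal thymidylate synthase inhibitor. Both the production line and wild type need treated and untreated flasks. Since the dose rests on a single genetic background, including 5 and 20 µg/mL would be sensible. The right concentration kills most of the production line within a week while sparing wild type.

Her schedule should allow about three weeks of incubation, and nobody should discard the dying flasks, since the desired cells will emerge from them. A clone is ready for the partner when PCR across the locus shows excision, PCR within the cassette is negative, and chloramphenicol once again stops its growth.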